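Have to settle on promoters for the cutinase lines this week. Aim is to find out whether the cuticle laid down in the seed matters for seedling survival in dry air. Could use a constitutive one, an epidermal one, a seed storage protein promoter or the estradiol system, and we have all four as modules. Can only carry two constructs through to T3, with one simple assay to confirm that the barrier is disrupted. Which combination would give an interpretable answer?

I'd take the seed storage promoter and the estradiol system. The first attacks the cuticle during seed maturation while largely sparing later growth. The second, induced only from germination, shows what damage after the seed stage does. Constitutive and epidermal promoters act in both periods and risk organ fusions, so poor survival would be hard to attribute.

Confirm disruption with 0.05% toluidine blue in 0.4% Tween 20 for one minute, followed by water rinses. Stain dissected embryos, since seedlings can leak even when their embryos did not. Take them fully expanded but not yet drying, alongside wild type, which also stains when younger. Seed lines should have blue embryos but unstained true leaves, and estradiol lines clear embryos but blue seedlings after induction. Stain T2s to choose three independent lines per construct, and check that the cutinase has a secretion signal.

For survival, germinate at high humidity, with 5 to 10 µM estradiol or solvent alone, then move seedlings to controlled dry air once the cotyledons open. Include wild type on both treatments and humid controls throughout, using seed harvested together.

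If the seed lines die only in dry air, that supports a role for the seed's cuticle, especially if similarly leaky induced seedlings recover better. Enzyme could persist past germination, so check for carryover if it is tagged. Storage promoters also switch on after the cuticle first forms, so unstained lines would be inconclusive. If you need to test that initial deposition, you would want an early embryo promoter instead.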